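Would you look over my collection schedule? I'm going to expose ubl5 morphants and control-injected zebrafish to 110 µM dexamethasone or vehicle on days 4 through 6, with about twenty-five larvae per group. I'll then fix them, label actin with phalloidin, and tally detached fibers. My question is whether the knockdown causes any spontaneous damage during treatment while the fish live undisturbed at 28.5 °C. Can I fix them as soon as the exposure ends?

Yes, fix them as soon as it ends. People run into trouble with this regimen when they want to compare how susceptible different larvae are, because the fibers look intact and may offer nothing to count. They can then use an hour at 39 °C to provoke detachment. You are asking what happens spontaneously at normal temperature, and that challenge would create new damage that doesn't answer your question.

Leave all four groups at their rearing temperature, disturb them as little as possible, and collect them together. Have a colleague relabel the tubes before staining. In a consistent stretch of trunk, count fibers that have pulled back from the somite borders, and record bent trunks or disorganized fibers separately. A minority of treated larvae can show those features, apparently without any heating.

Expect low counts, possibly zero. That would be a legitimate answer about visible detachment under these conditions, though it would not show that the muscle is normal in every respect. Keep your schedule, and report the counts with confidence intervals.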